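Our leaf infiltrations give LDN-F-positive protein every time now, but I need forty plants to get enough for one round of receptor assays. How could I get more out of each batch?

I'd first add the silencing suppressor P19, if you haven't already, and optimise harvest time. Assuming this is a secreted protein in Nicotiana benthamiana, I'd work in this order:

1. Compare the carrier protein strain at OD600 0.25, 0.5 and 1.0, with P19 at about 0.2 and the glycosyltransferase strains unchanged. Sample on days 3, 5 and 7 across three plants.
2. Use well-fed plants at four to five weeks, before flowering, and fill the three or four youngest expanded leaves. Vacuum infiltration helps with whole plants.
3. If you collect apoplast fluid, wash the leaves a second time, spinning for 10 minutes at about 1,000 to 2,000 g. Keep everything cold.
4. Blot equivalent fractions of leftover leaf, extract, flow-through, eluate and final concentrate. Protein left in the leaf argues for total extraction, though that brings more immature glycans. Protein in the flow-through calls for more resin or longer binding.

If expression itself stays low, move the carrier into a vector such as pEAQ-HT. Judge each change by anti-LDN-F signal per microgram as well as yield, since extra protein can outrun the transferases. If that signal is weak and you use a hybrid FucT9a, try Schistosoma mansoni FucTD or FucTE, which tend to give more LDN-F and fewer fucosylated antennae lacking GalNAc.

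You can also roughly halve what you need for plate assays by switching to half-area wells.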